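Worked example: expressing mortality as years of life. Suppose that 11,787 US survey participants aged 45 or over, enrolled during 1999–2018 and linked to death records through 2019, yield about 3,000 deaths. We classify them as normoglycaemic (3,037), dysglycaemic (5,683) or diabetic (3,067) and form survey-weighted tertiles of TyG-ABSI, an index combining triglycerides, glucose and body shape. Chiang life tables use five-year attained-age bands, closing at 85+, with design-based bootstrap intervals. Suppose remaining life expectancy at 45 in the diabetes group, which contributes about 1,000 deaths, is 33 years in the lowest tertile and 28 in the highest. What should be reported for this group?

If this gap proved wrong, I would first suspect sparse cells, since a bootstrap cannot reveal deaths that were never sampled. But 1,000 deaths give roughly 330 per tertile, averaging 35 to 40 across nine bands. The youngest bands will have only a handful, and one death there might move life expectancy by roughly half a year. Erasing five years would take many such errors in the same direction. I expect a fairly wide interval, which the bootstrap should largely capture, rather than a manufactured gap.

I would also consider the open 85+ band, where remaining life is the reciprocal of the death rate and any top-coded ages could introduce bias. Only a minority survive that long, so even a two-year error in one tertile would shift its estimate by roughly half a year.

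I would report that, among people with diabetes, remaining life expectancy at 45 was 33 years in the lowest TyG-ABSI tertile and 28 in the highest, a five-year difference. I would give bootstrap intervals for both estimates and the difference itself, alongside deaths and person-years. These are period life-table estimates of an association, unadjusted for differences such as sex and smoking, so they do not measure years gained by lowering the index.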